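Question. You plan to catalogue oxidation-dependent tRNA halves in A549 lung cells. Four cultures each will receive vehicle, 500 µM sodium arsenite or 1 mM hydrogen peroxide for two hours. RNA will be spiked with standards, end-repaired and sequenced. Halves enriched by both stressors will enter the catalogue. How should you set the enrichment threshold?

Model answer. Taking an overlap presumes that two treatments are interchangeable versions of one stimulus. If each instead supplies a different part of a process, their shared effects may be almost nil, and no threshold can recover what neither produces alone.

These two can divide the work in just that way. In U2OS cells, arsenite liberates RNases from the inhibitor RNH1 without detectably inhibiting RTCB, the ligase that probably rejoins nicked tRNA. Peroxide oxidatively inhibits RTCB but liberates no detectable RNase, giving few halves. If A549 cells match, the catalogue will be nearly empty. Falling back on the arsenite list would risk mislabelling it, since that cleavage survives the antioxidant N-acetylcysteine (NAC).

The contrast must therefore be settled before the threshold. In U2OS, the suitable treatment is 100 µM menadione for two hours, which brings about both events and is blocked by NAC. The evidence across labs is mixed, so first compare all three stressors in A549 by northern blot, with and without 5 mM NAC. Titrate against tRNA-Gly-GCC halves and precursor tRNA-Tyr fragments, which mark RTCB inhibition.

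If the pattern holds, sequence vehicle, NAC, menadione, and menadione plus NAC. At a false discovery rate fixed in advance, admit halves that rise with menadione and fall with NAC. Validate the leading entries with a non-thiol antioxidant, because NAC can inactivate menadione directly.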